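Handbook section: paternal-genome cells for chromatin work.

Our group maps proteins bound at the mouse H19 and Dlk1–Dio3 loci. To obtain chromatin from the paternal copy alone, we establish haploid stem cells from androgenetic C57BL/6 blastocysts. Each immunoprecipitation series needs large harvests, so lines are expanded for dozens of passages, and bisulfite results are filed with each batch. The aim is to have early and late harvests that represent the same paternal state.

1. Include 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF in every medium, and always use feeders. Conventional 2i strips imprints, and omitting inhibitors yields fewer lines.
2. Start zona-free blastocysts in DMEM with 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. Without serum, the outgrowths do not survive passaging.
3. After one or two passages, change permanently to serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX. This is the decisive step. In serum, H19 and IG-DMR gradually lose methylation despite the inhibitors, so later harvests would misrepresent paternal binding.
4. Sort regularly for haploid cells, since cultures become diploid, and remove feeders before harvest, since they contribute both parental alleles.
5. Bisulfite-sequence both regions in early and late batches. Global methylation can recover while imprints remain lost, so replace depleted lines.

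Support for this schedule comes from only a few mouse lines, up to about passage 60. Feeder-free expansion is untested, so assay any such batch before using it.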